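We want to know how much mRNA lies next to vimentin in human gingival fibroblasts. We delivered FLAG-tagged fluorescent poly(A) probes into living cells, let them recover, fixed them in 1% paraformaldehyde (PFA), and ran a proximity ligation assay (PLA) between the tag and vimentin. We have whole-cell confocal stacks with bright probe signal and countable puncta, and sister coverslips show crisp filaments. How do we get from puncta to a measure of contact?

The usual approach is to count puncta in PFA-fixed cells, but this can undercount contacts. A punctum requires a contact, a retained probe, and successful antibody binding, ligation and amplification. Approximately:

Puncta = contacts × fraction labeled and retained × detection efficiency.

Probe volume tracks labeled, retained RNA, so:

PLA frequency = puncta / probe volume ∝ contacts per RNA × detection efficiency.

Efficiency survives the division, and it depends on fixation. Since hybridization finished in the living cell, you can fix to suit the protein. For vimentin, methanol followed by acetone yields more signal than 1% PFA, even in the cytoskeletal buffer BRB80, without detectable probe loss. Immunofluorescence can look identical, so it cannot reveal this efficiency.

After 15 minutes of recovery, give new coverslips methanol for 10 minutes and acetone for 2 minutes, conventionally at −20 °C, then three PBS washes.

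The evidence is narrow, so compare PLA frequency and probe volume under both fixations on about 30 cells each, and repeat. Confirm that untagged probes and vimentin depolymerization each leave almost no signal.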